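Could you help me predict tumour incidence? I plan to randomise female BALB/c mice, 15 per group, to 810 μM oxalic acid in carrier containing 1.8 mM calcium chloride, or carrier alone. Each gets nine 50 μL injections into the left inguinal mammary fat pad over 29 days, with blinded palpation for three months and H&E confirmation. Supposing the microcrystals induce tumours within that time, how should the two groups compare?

Let's start with what reaches the fat pad. At 810 μM oxalate and 1.8 mM calcium, we are well above calcium oxalate's solubility, so microcrystals should form. Both groups get the same needle, volume, carrier and schedule, leaving oxalate and its crystals as the difference between them.

Could nine injections into one pad cause tumours by themselves? We should expect some local injury and repair, and wounding can promote growth of already transformed cells. But to obscure our comparison, it would have to produce tumours in several of 15 otherwise untreated mice within three months. Assuming young adults, that is very unlikely, since spontaneous mammary tumours in BALB/c mice mostly arise much later, and needle trauma is a poor initiator. Any effect of injury alone would also appear in our carrier group, so we would not attribute it to oxalate.

We might also feel a lump that is really fat necrosis or a crystal granuloma. That could inflate the palpation count in the treated group, but H&E should distinguish these from neoplasms, so counting only confirmed tumours deals with it.

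On your supposition, then, we expect more tumours in the oxalate group, arising at the injected pad, and none or almost none with carrier alone. The supposition doesn't fix the treated percentage, but against 0 of 15 controls, we would need at least 5 of 15 to reach significance on a two-sided Fisher's exact test. Such an excess can fairly be attributed to the oxalate treatment.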